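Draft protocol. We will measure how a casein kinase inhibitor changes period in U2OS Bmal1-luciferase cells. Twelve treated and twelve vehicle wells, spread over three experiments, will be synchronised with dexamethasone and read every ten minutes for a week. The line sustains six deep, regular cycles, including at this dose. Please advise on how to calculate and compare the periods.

Comments. Choosing one calculation means that any bias it carries will be common to all wells and missing from their spread. This matters when the data leave room for reasonable methods to diverge. With a few shallow cycles, one displaced landmark can move the period substantially, and estimators can even disagree about a drug's direction.

Your cells give six strong, regular cycles in both conditions. The landmarks are well defined, and a small displacement is spread over five intervals. Standard fitting is well suited to such traces, so one estimator will do.

1. Remove spikes and the first 12 hours, subtract a centred 24-hour moving average, and smooth over three hours.
2. Fit a damped cosine to each trace over the same window.
3. Compare group means by permuting labels within experiments, and report the period difference with its confidence interval.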